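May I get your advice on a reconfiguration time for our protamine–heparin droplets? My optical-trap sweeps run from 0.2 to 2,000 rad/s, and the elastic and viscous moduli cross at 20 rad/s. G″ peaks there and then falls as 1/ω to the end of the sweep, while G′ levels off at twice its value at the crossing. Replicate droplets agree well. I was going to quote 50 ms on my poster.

Your 50 ms is the right number. An inverse crossover badly understates reconfiguration when a second, faster mode carries more than about a quarter of the slow mode's viscosity. Such a mode would add a shoulder, another peak or an upturn to G″ at high frequency. Your G″ peaks at the crossing and falls away for two decades while G′ plateaus, as expected for one Maxwell mode.

Go ahead with τ = 1/ωx = 1/(20 rad/s) = 50 ms. Calculate it for each droplet and give the spread on your poster.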